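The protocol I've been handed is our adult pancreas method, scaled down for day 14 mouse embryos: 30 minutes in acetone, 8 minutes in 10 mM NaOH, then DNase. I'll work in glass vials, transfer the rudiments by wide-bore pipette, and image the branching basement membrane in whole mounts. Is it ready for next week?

All the adjustments make the chemistry milder. None asks whether material this immature can stand once it is hollow. If its shape depends on what's inside, a kinder way of hollowing it won't save it.

Embryonic pancreatic matrix probably does depend on its cells like that, and it collapses even with short, dilute NaOH. I'd get dense lumps with interrupted membranes, and would undercount the branches.

So it needs one more step, to brace the matrix in advance. Straight after dissection, I'll crosslink with 5 mM EDC in 0.1 M MES, pH 4.7, agitating for 5 minutes at room temperature. The solution must be fresh and free of Tris and EDTA. After a thorough water rinse, the rudiments can enter acetone. I'll check the first batch against native tissue for open spaces and continuous laminin, and make sure nuclei and E-cadherin still clear.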